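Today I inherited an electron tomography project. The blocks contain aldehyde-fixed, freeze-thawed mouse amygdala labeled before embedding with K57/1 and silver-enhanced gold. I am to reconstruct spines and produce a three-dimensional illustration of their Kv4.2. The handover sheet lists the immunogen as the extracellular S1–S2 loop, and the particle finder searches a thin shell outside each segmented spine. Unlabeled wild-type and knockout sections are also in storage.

The search shell needs attention first. It assumes that label follows the immunogen, but K57/1 decorates the cytoplasmic side in tissue like this. I could end up modeling a few stray grains while discarding the main signal. Better resolution will not rescue a search in the wrong place.

I will extend the shell equally inward and outward, then plot signed distances wherever the bilayer is sharply resolved. I should not dismiss an inner peak as grain size or section angle, since this antibody also gives intracellular peroxidase product and P-face replica labeling.

Still, the evidence is sparse and descriptive. I will label stored sections with an intracellular C-terminal antibody and run K57/1 on wild-type and knockout sections together. If the antibodies agree and the knockout is blank, I will center the final shell on the observed peak.

My illustration needs separate symbols for the predicted extracellular epitope and the observed gold. I will leave the channel's topology alone, because a knockout shows dependence on Kv4.2 without revealing which epitope was bound.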